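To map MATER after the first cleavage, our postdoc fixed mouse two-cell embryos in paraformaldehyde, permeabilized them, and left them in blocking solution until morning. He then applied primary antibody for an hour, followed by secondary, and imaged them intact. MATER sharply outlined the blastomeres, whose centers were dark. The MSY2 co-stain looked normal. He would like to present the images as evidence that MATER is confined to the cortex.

The overnight block undermines that claim. After paraformaldehyde fixation, waiting before the primary can give lattice proteins a spurious outline, just as overnight antibody incubation does. MSY2 is far less susceptible, so its appearance offers little reassurance.

He should start again with fresh embryos and finish within the day. After 30 minutes in 4% paraformaldehyde, a wash, and 30 minutes in 0.5% Triton X-100, he should replace the long block with three five-minute washes in PBS plus 1% BSA and 0.5% normal serum. Primary follows immediately, for one hour at room temperature. He can then wash, apply secondary for another room-temperature hour, wash, and mount. Any overnight pause belongs after the primary, in buffer at 4 °C.

Because experience varies between labs, he should also hold some embryos overnight before staining and compare cortex-to-interior mean intensity ratios, excluding nuclei. Higher values after the hold would implicate handling. A gentle apical gradient may be real, since lattices are denser there, but it needs confirmation in sections.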